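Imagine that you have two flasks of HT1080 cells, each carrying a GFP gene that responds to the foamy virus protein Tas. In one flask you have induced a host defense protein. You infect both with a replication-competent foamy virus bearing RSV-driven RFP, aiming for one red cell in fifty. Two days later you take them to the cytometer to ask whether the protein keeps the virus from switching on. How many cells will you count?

Most people assume that at least half the red cells will be green, and so they collect about five times too few. A tenth is the better starting guess. Tas depends on a weak internal promoter, but RSV can light up a genome that is silent or broken.

Write down N = k/(f × p). Here f is the red fraction, p is the green share among red cells, and k is how many double-positives you want. A hundred buys roughly 10% relative error. With f at 0.02 and p at 0.1, you count 50,000 cells. If your protein pushes p to 0.01, you count half a million, or more if f drops too. Pilot both flasks, because we do not know how widely that tenth applies.

Now suppose you tied RFP to Tas with a 2A peptide. The inactive majority would disappear from view, and nearly every red cell would be green in both flasks. The same inhibition would show up as lost titer. So always report titer and share together, and say what drives the marker.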